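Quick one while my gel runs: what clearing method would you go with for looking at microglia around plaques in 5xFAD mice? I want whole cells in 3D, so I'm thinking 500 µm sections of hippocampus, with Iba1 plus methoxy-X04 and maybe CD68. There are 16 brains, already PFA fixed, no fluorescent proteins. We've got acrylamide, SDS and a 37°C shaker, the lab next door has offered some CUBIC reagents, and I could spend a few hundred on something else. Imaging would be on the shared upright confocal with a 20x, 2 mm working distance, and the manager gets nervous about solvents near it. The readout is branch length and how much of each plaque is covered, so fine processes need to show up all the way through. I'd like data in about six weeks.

I'd take the CUBIC. It's aqueous, needs no embedding, and is easier on fine processes than prolonged SDS. Assuming it's CUBIC-L and R+, I'd do this:

1. Cut 500 µm vibratome sections, keeping spares.
2. Delipidate in half-strength CUBIC-L overnight, then full strength for one to three days at 37°C. Wash in PBS for a day.
3. Block overnight, then shake in rabbit Iba1 (1:500) and rat CD68 (1:250) with 0.3% Triton, 3% donkey serum and azide for five to seven days at room temperature.
4. Wash for a day, then give secondaries four days, using Alexa 647 for Iba1 and 568 for CD68.
5. Wash, stain with about 10 µM methoxy-X04 for a few hours, rinse, and postfix for an hour in 1% PFA. Skip DAPI, which overlaps with X04.
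6. Equilibrate in half-strength, then full CUBIC-R+, and image in a sealed chamber with steps of 1 µm or less.

Spend the money on antibodies. Pilot for under three weeks, checking central processes and X04 retention, then run all 16 together. If the center is weak, drop to 300 µm, which still contains plenty of whole cells. Ce3D is a good alternative if swelling or dye loss is troublesome.

Check the objective now, because fine branches need an NA near 1.0 and ideally correction for an index near 1.52.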